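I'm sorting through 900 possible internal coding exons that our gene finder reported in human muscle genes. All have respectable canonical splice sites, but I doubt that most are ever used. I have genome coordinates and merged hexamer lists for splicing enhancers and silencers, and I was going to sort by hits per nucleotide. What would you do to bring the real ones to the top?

Hits per nucleotide is the usual choice, but it rewards any segment in a favorable region. Real exons tend to stand out from their neighboring introns, especially in silencer content, whereas pseudo-exons mostly blend in. Measure that local difference.

On the sense strand, trim 3 bases from both ends of each candidate. Collect 100 intronic bases per side, beyond gaps of 20 upstream and 6 downstream. Flag exons under 46 bases and introns under 126 as untested. For each list, scan the pieces separately and find the fraction of bases touched by any motif, calling it De in the candidate and Di across both flanks. Your score is (De − Di) / max(De, Di), or zero when neither has hits.

Favor enhancer scores above about +0.14 and silencer scores below about −0.22, refining both thresholds by cross-validation on known exons and pseudo-exons. Compare antisense Alu candidates with unspliced Alu copies, which also look depleted of silencers. Treat weak scores cautiously, because rarely included exons can have them too.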